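Two minutes of sonication can leave plain polystyrene nanobeads nicely dispersed in culture medium while clumping amine-coated ones. The reason is unknown. The coated beads look inherently troublesome, although vortexing alone leaves them mostly single at first.

Fungal glutathione transferases can be similarly misjudged. Supplying all of them with glutathione helps some to cleave a test ester but makes others undetectable, probably because the two compounds compete for overlapping sites. In each case, a standard treatment creates a defect that gets blamed on the sample.

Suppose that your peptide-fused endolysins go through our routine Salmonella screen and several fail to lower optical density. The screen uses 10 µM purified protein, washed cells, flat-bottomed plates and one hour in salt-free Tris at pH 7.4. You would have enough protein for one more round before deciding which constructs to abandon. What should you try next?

Here the treatment imposed on everything is an hour in one buffer. Like sonication or added glutathione, it may handicap particular candidates, and plating from the same wells would preserve the handicap. Unlike those treatments, a buffer has to be compared with alternatives, since leaving it out surrenders control of pH.

Even without salt, Tris at pH 7.4 can conceal killing that appears in HEPES at that pH or in Tris at pH 8.0. This is unexplained and may not hold for every fusion, so cover the combinations:

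1. Prepare 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, measured at 37°C.
2. Suspend washed cells in each at about a million CFU/mL.
3. Add enzyme or an equal volume of storage buffer, minimizing salt carryover.
4. Neutralize and plate at 0, 1, 3, 6 and 12 hours, disregarding conditions where controls die.
5. Confirm rescues in three independent cultures, and abandon only constructs that remain negative throughout.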